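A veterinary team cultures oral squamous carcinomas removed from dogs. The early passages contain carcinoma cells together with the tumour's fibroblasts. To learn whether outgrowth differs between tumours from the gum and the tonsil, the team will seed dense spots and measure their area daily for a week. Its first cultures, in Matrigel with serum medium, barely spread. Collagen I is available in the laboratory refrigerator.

Use pure 4 mg/mL Matrigel, and feed with complete endothelial growth medium mixed 1:1 with fibroblast-conditioned medium.

Question 1. Why leave out the collagen? It activates fibroblasts, whose pulling can wreck the gel in about five days and make spots appear smaller.

Question 2. What encourages invasion instead? The medium does, through its growth factors and the fibroblasts' secretions.

Question 3. Will this work for dogs? That is uncertain, because the limited evidence is human. Follow untreated wells from each tumour for the full week, checking for outgrowth and gel retraction.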